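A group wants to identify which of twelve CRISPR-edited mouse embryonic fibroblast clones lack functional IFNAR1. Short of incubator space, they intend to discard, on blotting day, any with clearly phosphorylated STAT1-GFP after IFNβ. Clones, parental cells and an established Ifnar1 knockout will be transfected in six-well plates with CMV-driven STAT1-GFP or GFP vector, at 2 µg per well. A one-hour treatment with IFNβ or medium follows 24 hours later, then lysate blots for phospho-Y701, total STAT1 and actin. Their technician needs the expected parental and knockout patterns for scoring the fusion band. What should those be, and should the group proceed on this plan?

STAT1-GFP should run near 115 to 120 kDa, well above endogenous STAT1 at 84 and 91 kDa, and be absent from vector lanes. Ideally, parental cells would show fusion phosphorylation only after IFNβ, and the knockout would show none. But does receptor status alone distinguish these lanes?

Individual clones will differ in transfection efficiency, and CMV-driven STAT1 can greatly exceed the endogenous level. With that much substrate, basal kinase activity or other cytokine receptors may produce a clear phospho-Y701 band without IFNAR1, although results on this are mixed between labs. A strongly expressing null clone could therefore look positive and be thrown away. Even a clean established knockout would not exclude this if it expressed less fusion.

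Could the error run the other way? Transfected DNA can induce type I interferon in fibroblasts. Cells with working receptors may then show phosphorylation in medium alone and respond weakly to added IFNβ because of feedback inhibition. A band that fails to rise is therefore not proof of receptor loss. Neither is a blank lane from failed transfection, although total STAT1 will expose that, and actin covers loading.

Are more experiments needed? The design already contains what is required. Each clone has a medium partner, and its vector lanes report endogenous STAT1 activation without STAT1 overexpression. The weakness lies in making an irreversible decision from the presence of one band.

The technician should expect parental fusion phosphorylation to rise with IFNβ, possibly from an appreciable baseline. The knockout fusion may be unphosphorylated or clearly phosphorylated, but should look the same with and without treatment.

The group should proceed with the bench work and change the discard rule. Discard a clone only when phospho-Y701 relative to total fusion clearly rises over its own medium control, with parental cells rising and the knockout staying flat. Keep the rest, calling them functionally null only if endogenous STAT1 in their vector lanes also matches the knockout pattern.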